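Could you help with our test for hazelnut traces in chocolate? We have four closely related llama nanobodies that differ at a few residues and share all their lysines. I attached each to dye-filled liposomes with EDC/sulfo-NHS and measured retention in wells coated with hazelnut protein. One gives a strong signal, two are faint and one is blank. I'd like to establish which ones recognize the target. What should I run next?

Keep all four in play. Random amine coupling can make a working nanobody look blank, because a few substitutions may reduce attachment or bury the binding loops against the membrane even when the lysines match. How often this affects nanobodies is unknown, so test it directly.

The decisive experiment is to tether them identically. Express each with a C-terminal Avi-tag, away from the loops. Label with BirA, remove all unreacted biotin, and check by gel shift that labeling is nearly complete. Preincubate each with an aliquot from the same lot of purified neutravidin liposomes. Begin a titration around 1–4 nM nanobody per 1 µM total lipid, then compare at one molar loading at or below the maximum signal. Run wells containing only blocker for each clone.

While the constructs are being made, examine your existing conjugates. Measure bound protein, compare size and zeta potential with uncoupled liposomes, and try capture with a polyclonal anti-nanobody antibody. Poor capture points to low loading. Good capture without hazelnut binding could mean either wrong orientation or true inactivity, which the tagged versions will distinguish.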